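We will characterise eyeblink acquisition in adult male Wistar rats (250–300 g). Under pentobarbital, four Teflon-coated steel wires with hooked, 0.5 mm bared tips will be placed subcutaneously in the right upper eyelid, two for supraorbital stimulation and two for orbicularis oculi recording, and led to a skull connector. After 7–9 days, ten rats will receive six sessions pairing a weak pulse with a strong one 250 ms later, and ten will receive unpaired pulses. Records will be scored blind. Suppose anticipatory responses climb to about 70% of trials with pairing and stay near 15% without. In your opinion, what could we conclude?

Supraorbital stimulation drives a trigeminal reflex that contracts orbicularis oculi, and fine wires in the lid record the muscle's activity. The stimulus artefact and direct reflex to the weak pulse are over within roughly 50 ms, leaving about 200 ms in which a learned response can be seen before the strong pulse arrives. Hooked tips keep the wires in place, and a week allows surgical irritation and anaesthetic effects to subside.

Because both pulses reach the same nerve, repeated strong stimulation might sensitise the pathway and increase blinking without any association. However, the unpaired rats share the implants and stimulation, so sensitisation, pseudoconditioning and spontaneous blinks are all represented in their 15%. These cannot explain a climb to 70% confined to paired animals, and blind scoring guards against biased calls.

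With ten rats per group, each treated as one experimental unit, a separation this large would be convincing. You could conclude that the rats acquired an associative, classically conditioned eyeblink response over six sessions in this trace procedure.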